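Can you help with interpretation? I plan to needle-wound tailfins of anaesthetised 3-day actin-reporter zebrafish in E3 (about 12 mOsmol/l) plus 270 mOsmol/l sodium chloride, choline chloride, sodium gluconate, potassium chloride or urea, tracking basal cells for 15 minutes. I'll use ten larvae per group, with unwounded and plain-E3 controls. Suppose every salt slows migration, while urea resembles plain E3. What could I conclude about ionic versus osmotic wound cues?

The obvious reading is that the cue is ionic, since every salt slows migration while a non-electrolyte at equal osmolarity does not. However, urea enters cells far more readily than these salts act to, and water follows it, so it gives poor protection against swelling. Wound-exposed cells may therefore experience the urea medium as hypotonic, much like plain E3. A purely osmotic cue could produce your whole pattern, including the effect of chemically different salts. Add an impermeant non-electrolyte, such as sorbitol or sucrose, at matched osmolarity. Comparable slowing would support tonicity, while continued fast migration would support an ionic contribution. As planned, the experiment cannot distinguish the two.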